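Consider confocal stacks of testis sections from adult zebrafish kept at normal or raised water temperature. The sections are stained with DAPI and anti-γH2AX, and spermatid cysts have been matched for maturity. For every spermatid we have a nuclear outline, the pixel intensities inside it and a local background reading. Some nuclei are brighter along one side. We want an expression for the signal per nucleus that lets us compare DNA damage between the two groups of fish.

Start with the sources of light. A microscope blurs neighboring structures together, so the mean intensity inside a nuclear outline is

I = N + B + fA.

Here N is chromatin signal, B is background, A is any acrosomal staining, and f describes how much of it enters the outline.

In mouse spermatids, A might exceed zero because anti-γH2AX may cross-react with the developing acrosome. This has not been established, and laboratories report different findings in round spermatids. Leaving out the primary removes N and A together, and bright sex bodies say nothing about A. With mice, you would therefore check an acrosome co-stain and exclude that area only at stages showing overlap.

Zebrafish spermatids form no acrosome. Thus A = 0, and

N = I − B.

The ordinary measurement is correct here. Average the intensity across the complete DAPI outline, including the brighter side, and subtract local background. Then average the cells within each fish and compare groups at matched maturity, with fish as replicates. Trimming the nuclear edge would only throw away chromatin.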